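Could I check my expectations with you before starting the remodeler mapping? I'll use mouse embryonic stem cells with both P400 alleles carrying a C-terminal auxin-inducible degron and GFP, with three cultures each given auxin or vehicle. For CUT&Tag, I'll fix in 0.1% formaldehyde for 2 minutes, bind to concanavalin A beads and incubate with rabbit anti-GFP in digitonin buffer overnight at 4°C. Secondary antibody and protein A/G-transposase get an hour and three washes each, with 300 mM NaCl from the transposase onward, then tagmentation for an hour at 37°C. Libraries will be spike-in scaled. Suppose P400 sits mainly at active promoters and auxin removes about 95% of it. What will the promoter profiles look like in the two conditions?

A tagged P400 molecule in a vehicle culture is exchanging on and off promoter chromatin when formaldehyde arrives. It then faces an overnight incubation, repeated washes and hours in 300 mM NaCl. Such light fixation will not tether every copy, so some may leave before tagmentation. To erase the comparison, however, nearly all would have to go. P400 belongs to a large complex with multiple nucleosome contacts, and each retained, antibody-coated copy can recruit several transposases, so reduced yield is more likely than complete loss. In treated cells, P400 has already been destroyed, and fixed, permeabilised cells cannot replace it during the wait.

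The transposase, meanwhile, encounters open DNA at the very promoters where P400 sits, and the antibody may find occasional unrelated targets. This background would persist after auxin and could hide depletion if it greatly exceeded the specific signal. However, the enzyme is loaded without magnesium, and the high-salt washes remove most untethered enzyme before cutting begins. Mouse cells also have no native GFP. Small residual peaks are plausible, but dominant background is less likely, and the degron comparison directly tests for it. Untagged cells with the same antibody would define that floor. For illustration, if background supplied 20% of a vehicle peak, 95% depletion would leave about 24% of its height.

Vehicle cultures should therefore show clear enrichment around active transcription start sites, and auxin cultures should show much lower peaks at the same positions. Spike-in scaling will preserve this global decrease, provided the spike-in is added in proportion to cell number. The fall will probably be less than twentyfold, because the remaining signal includes both surviving P400 and background.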